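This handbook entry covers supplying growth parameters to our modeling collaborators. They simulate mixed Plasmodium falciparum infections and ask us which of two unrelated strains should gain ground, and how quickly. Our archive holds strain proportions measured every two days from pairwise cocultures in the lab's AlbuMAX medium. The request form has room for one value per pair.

1. Compete each pair in 10% human serum and 0.5% AlbuMAX II concurrently before answering, because changing the supplement can reverse the winner.
2. Adapt strains separately to each medium for two cycles before mixing 1:1, to limit switching effects.
3. Track one strain's fraction p for seven cycles. The slope of ln[p/(1−p)] gives its advantage per cycle.
4. Have the modelers run both values, since neither establishes fitness in patients.
5. Confirm reversals with another serum pool, because little is known about how often they occur.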